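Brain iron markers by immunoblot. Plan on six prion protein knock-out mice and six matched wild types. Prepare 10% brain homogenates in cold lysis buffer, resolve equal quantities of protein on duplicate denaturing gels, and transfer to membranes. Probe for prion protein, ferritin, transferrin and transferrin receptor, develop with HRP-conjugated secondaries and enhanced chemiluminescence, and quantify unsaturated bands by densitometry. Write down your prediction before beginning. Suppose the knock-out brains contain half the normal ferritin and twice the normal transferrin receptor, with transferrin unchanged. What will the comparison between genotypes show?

Unsaturated band density roughly tracks the amount of each target loaded. Uneven loading could shift the bands, but protein input is equalised, and residual errors of roughly 10–20% should largely average out across six mice per group. A loading error also moves every band in a lane the same way, so it could not halve ferritin while doubling the receptor and leaving transferrin unchanged.

The knock-outs will show about half the wild-type ferritin signal, about twice the transferrin receptor signal and similar transferrin, with prion protein bands present only in wild types. This pattern is consistent with brain cells sensing a shortage of iron.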